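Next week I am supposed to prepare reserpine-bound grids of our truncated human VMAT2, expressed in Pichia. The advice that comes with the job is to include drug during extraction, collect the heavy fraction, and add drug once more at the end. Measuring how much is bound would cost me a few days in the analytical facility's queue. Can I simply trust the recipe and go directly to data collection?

No. I should follow the recipe, but results are inconsistent across labs, and I need to see that it works on my protein.

The reasoning behind it is sound. Reserpine given only at extraction diverts some of this VMAT2 into a complex with the host's cytochrome c oxidase, and after drug-free purification that complex has a bare site. It then binds reserpine even though the proton gradient is gone. The reason for the initial emptiness is still uncertain, and a bound map after redosing doesn't mean that every site fills. My chromatogram can't stand in for an assay either, since the shift reports added oxidase and doesn't demonstrate bound drug or a VMAT2 oligomer.

Here is my order of work.

1. I will use 0.1 mM reserpine for lysis and 0.4 mM for DDM solubilization, then purify without it in LMNG/GDN at pH 8.0.

2. I will pool the heavy and light peaks separately. I expect the heavy one to be yellow with several gel bands, and will confirm oxidase by mass spectrometry against the yeast proteome. I want that particle because it can reach around 3 Å, while VMAT2 by itself resolves poorly.

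3. After saving a sample of both pools, I will incubate each with 100 µM reserpine on ice for 2 hours. This addition matters most for getting a bound structure.

4. I will clear free drug from the saved samples and from aliquots of the treated pools, and submit all four for LC-MS. Reserpine also sits in micelles, so I will subtract a matched nonbinding mutant control before dividing moles of drug by moles of transporter. I won't presume that the light pool starts empty.

Only a site demonstrably filled by the early doses would justify dropping the last one. I am booking the facility today, and will collect data once it confirms drug in the redosed complex.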